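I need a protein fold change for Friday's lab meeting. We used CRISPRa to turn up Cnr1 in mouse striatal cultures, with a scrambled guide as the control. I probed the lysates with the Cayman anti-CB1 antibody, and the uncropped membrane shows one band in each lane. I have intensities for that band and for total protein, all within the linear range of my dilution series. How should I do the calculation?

Use ordinary densitometry. Band choice matters when an antibody detects several species. With Immunogenes anti-CB1, activation can raise the faint 45 kDa band two- to fivefold while the dominant 33 kDa band stays flat, despite knockout validation. That pattern varies between labs, so test it if you ever switch antibodies.

Your blot has a single band, so no second band can dilute its response. Divide each intensity by its lane's total protein, then by the mean normalized value for scrambled controls. Report the average and spread across independent cultures.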